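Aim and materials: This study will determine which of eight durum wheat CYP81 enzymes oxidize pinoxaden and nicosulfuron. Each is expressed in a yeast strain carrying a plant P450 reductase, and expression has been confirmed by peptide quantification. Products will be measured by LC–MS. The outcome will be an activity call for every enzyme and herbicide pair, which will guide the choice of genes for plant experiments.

Decision rules: Because cells can miss nicosulfuron oxidation and microsomes can miss pinoxaden oxidation, a format will count as validated only when a positive control converts the same herbicide in it. Expression will not substitute for this.

Testing will begin in NADPH-supplemented microsomes, with maize CYP81A9 as the nicosulfuron control. Positive calls will require NADPH-dependent product above empty-vector background, verified by accurate mass and fragmentation. Unvalidated microsomal negatives will proceed to 24-hour feeding of induced cultures, with supernatants compared against empty-vector yeast. Pairs that stay blank without a working positive control will be reported as unresolved.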